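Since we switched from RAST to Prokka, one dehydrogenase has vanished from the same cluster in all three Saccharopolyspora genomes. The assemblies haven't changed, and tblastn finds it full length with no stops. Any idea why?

My best bet is that Prokka discards it because it overlaps a predicted RNA or CRISPR feature, which would happen consistently in a conserved sequence. Search the log for "Excluding CDS" and inspect the tblastn coordinates. If an RNA overlaps, rerun with --cdsrnaolap.

Otherwise, Prodigal probably skipped it or preferred an overlapping ORF, as can happen in GC-rich DNA. You'd see a gap or a CDS in another frame. Copy the RAST feature into all three files, or try PGAP, which uses homology in gene calling.

If the right CDS is there, it has just been renamed, perhaps as a hypothetical protein. Supplying trusted sequences with --proteins fixes names, though it won't restore uncalled genes. Either way, score the gene as present.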